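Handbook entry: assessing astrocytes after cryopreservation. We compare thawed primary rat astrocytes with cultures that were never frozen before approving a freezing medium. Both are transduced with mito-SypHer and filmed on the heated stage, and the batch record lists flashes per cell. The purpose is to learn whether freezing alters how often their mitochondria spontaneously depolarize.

Thawed cells may be under apoptotic stress, which can suppress pH flashes while depolarizations continue.

1. Film TMRM and SypHer simultaneously, at least every second, so onsets can be matched.
2. Find abrupt, reversible drops using only TMRM, because starting from flashes misses flashless events.
3. Report drops per minute and the fraction with a coincident local SypHer rise, to separate initiation from pH response.
4. Check that this fraction reaches about 90% in unfrozen cultures, since evidence across labs is mixed and astrocytes may differ.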